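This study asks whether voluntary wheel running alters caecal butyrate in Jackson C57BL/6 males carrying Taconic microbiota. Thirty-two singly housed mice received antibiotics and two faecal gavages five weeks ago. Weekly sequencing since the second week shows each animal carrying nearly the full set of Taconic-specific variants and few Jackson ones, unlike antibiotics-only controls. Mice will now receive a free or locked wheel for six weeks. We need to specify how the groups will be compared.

Transfer history threatens such a comparison when treatment starts before the donor community has established. Gavage needs about a week, against about a day for depleted Jackson females co-housed with Taconic donors. It can also fail in one direction between colonies, and recovered bacterial load would reveal neither problem.

Here, five weeks have passed, and composition has repeatedly confirmed transfer in the direction used, in every animal. The gavaged cohort is ready, and a standard two-group analysis applies.

1. We will randomise mice equally to free or locked wheels, balancing starting body weight and spreading both groups across rack positions. Each mouse has its own cage and is the experimental unit.
2. The primary outcome will be caecal butyrate per gram of wet contents at six weeks. Collection will take place at the same time of day, alternating between groups.
3. Samples will be coded and assayed in random order, with both groups represented in every batch.
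4. We will fit a linear model of log butyrate on wheel assignment, starting weight and assay batch. Exponentiating the wheel coefficient gives the ratio of geometric means, which we will report with its 95% confidence interval and a two-sided test at 0.05.
5. We will inspect residuals and use robust standard errors if variances differ markedly.
6. Mice will be analysed as assigned, however far they run. Exclusions will be limited to welfare removals and documented assay failures, and all will be reported.
7. Acetate, propionate and food intake will be secondary outcomes, with Holm correction.
8. Routine stool sequencing will continue and be summarised by group. Community changes after randomisation may be effects of running, so they will not be grounds for exclusion or adjustment.

Wheel access can begin as scheduled, with no further transfer or waiting period.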